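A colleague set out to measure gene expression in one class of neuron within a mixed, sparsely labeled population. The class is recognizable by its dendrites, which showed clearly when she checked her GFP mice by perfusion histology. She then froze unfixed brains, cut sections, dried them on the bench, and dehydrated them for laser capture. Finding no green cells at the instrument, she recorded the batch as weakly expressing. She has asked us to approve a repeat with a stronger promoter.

Blank sections like these typically arise after freezing and thawing damage cell membranes. Soluble GFP disappears within seconds to minutes of air-drying, apparently by leaking out. Fixation holds it in place, which explains her good histology. A stronger promoter would leave the cause untouched. Farnesylated GFP also fails under this processing, and a nuclear label would hide the dendrites.

The essential change is to fuse the fluorophore to a multipass transmembrane protein. I recommend that she repeat the work as follows.

1. Obtain eNpHR3.0-YFP or ChR2-YFP, both common in Cre-dependent vectors and lines. Check that no 2A or IRES separates opsin and YFP, and consider whether an active pump or channel could affect the genes of interest.
2. Label roughly one cell in ten so that arbors remain separate.
3. Pilot every step unfixed on the actual slides and microscope. Support for these fusions is qualitative and limited to mouse dentate gyrus and cultured cells.
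4. Section at 10–12 µm and air-dry for five minutes. Directly before capture, give 30 seconds each in 75%, 95% and 100% ethanol, followed by one minute in xylene.
5. Select by dendrites at about 40× and capture somata before they bleach. Lyse each batch within about an hour.
6. Combine lysates from 100–300 somata on one column, budgeting 2–3 pg of RNA per soma, and use low-input amplification before qPCR.
7. Collect unlabeled neighbors separately. Look for roughly tenfold enrichment of reporter mRNA in the targets, and confirm cell-type markers. Overlapping somata will cause some contamination.
8. Assess RNA integrity on a separate pool of several thousand cells.

Should she later need only somata, her present mice merit a pilot before any switch. She would embed the tissue fresh, barely warm sections onto precooled slides, keep them frozen, and move rapidly through 70%, 95% and 100% ethanol and xylene.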